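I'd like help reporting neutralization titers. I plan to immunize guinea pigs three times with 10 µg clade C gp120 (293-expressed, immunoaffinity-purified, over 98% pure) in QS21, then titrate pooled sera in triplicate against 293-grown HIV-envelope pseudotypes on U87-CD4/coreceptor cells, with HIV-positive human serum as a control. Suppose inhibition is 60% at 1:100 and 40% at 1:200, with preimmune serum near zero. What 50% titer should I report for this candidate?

My first question is whether this inhibition is directed at the envelope. Both immunogen and virus come from 293 cells, so antibodies against contaminating cell proteins could bind the viral membrane, and preimmune serum wouldn't reveal that. But each dose contains under 200 ng of impurities, probably spread among secreted proteins and any antibody leached from the column. QS21 could make these immunogenic, but they would have to include accessible virion proteins and elicit enough antibody to block entry at 1:100. That seems unlikely with affinity-purified, soluble gp120.

Next I wonder what else the serum carries. Active guinea pig complement could amplify inhibition, although dilution weakens it and routine heat inactivation at 56°C for 30 minutes removes it. Residual QS21 could disrupt membranes and residual gp120 could occupy CD4, but both should be negligible in diluted serum collected a couple of weeks after boosting. Clean preimmune results also argue against toxicity from ordinary serum or collection tubes.

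I would therefore interpolate on log dilution, where 50% falls halfway between your points: 100 × √2 ≈ 141. I'd report an ID50 of about 140 (a 1:140 dilution) for pooled serum against the named pseudotype, using the full curve fit if available. A 293-grown murine leukemia virus envelope pseudotype would document specificity, and I expect it to be negative.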